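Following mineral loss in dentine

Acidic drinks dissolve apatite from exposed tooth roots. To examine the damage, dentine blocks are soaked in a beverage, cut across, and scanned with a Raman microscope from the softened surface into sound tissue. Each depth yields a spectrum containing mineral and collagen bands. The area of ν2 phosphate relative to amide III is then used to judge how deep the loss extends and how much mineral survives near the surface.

Band areas are ordinarily found by joining two flanking points and integrating above the line, but here that can report mineral where none remains. Collagen-rich matrix has a shoulder near 393 cm⁻¹, extending over about 380–410 cm⁻¹. A wide window includes it, and a baseline drawn from it sacrifices true phosphate. Trimming the window leaves some contamination, while switching to ν4 can admit more. The remedy is to model the shoulder and then discard its area.

Begin with the 375–500 cm⁻¹ portion of the fluorescence-corrected spectra. Where a slope persists, subtract a line running from 370–378 to 495–505 cm⁻¹, stopping short of a second organic feature at 520–545 cm⁻¹.

Next, describe the averaged spectrum with five Gaussians, none allowed to go negative. The organic centre belongs at about 388–397 cm⁻¹. Suitable first guesses for the phosphate centres are 420, 430, 450 and 460 cm⁻¹, with widths constrained so that they cannot spread into the shoulder. Apply this model at each depth, letting centres and widths move only slightly.

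The mineral signal is the sum of 1.0645 × height × full width at half maximum over the four phosphate curves. Only their total should be interpreted.

A sound fit leaves no pattern at 380–410 cm⁻¹, reaches the same total from different guesses, and gives an organic area that rises and falls with amide III. Note the ν1 width as well, particularly for comparisons with enamel, since more crystalline apatite has a smaller relative ν2 area. For spectra too noisy to fit, integrate 410–460 cm⁻¹ on the same baseline and acknowledge the bias.

The procedure has only limited support, drawn from bone, and should be checked on dentine. Hypochlorite-deproteinised material should require just four curves. A fully EDTA-demineralised sample, matched to the specimen at amide III, shows how much organic signal still lies beneath them.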